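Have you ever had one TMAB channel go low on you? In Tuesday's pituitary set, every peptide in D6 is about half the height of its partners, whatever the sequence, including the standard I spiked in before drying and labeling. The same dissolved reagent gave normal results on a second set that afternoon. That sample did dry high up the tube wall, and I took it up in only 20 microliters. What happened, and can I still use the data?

Most likely, about half of that sample stayed on the tube wall, beyond the reach of your 20 microliters. The standard dried with it and shared the loss. The good afternoon set largely clears the reagent, and poor labeling would usually vary with sequence and lysine count.

The data are probably usable:

- Search for unlabeled and partly labeled peptides. If they are no more common than in the afternoon set, recovery is the likely explanation. An excess would suggest low labeling pH in that tube.
- Plot the D6 ratio against retention time and intensity. If it is flat, rescale D6 using the standard, checking that the median peptide ratio gives a similar factor.
- Exclude weak D6 peaks, correct any isotope overlap from D3 before scaling, and confirm that your conclusions hold without D6. Report the correction, and drop the channel if the loss proves uneven.

If you kept the tube, rinse the wall with 50% acetonitrile containing 0.1% formic acid, then dry, redissolve and run the rinse. Plenty of unlabeled peptide would confirm the cause.

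Next time, dry smaller volumes in low-binding tubes and redissolve in 50 to 100 microliters, washing down the wall before vortexing and spinning.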